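Dear Imani,

Even a dimly glowing cell can be disturbed by its probe. Fluorescent markers for the lipid PI3P bind up their target and break apart the cell's central recycling compartment, while cargo continues to exit at a reassuringly normal pace.

Bacteria offer a second warning. To measure export of a radioactive metal, one adds the unlabelled form. Near growth-inhibiting concentrations, this can slow the label's departure, perhaps through inhibition or through dilution of the tracer within.

Both procedures end up contributing to their own results. Now to your rats.

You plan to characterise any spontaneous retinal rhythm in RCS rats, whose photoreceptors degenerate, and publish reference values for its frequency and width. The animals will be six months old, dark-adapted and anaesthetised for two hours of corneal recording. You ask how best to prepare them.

Reference values imply an undisturbed system, but yours will always contain an agent able to act on it, and its effects will pass for normal physiology. The anaesthetic is your counterpart to the marker and the added metal. You might publish a drug's slow, sharp rhythm as a trait of the rat.

I suspect that direction because of rd1 mice. There, on modest evidence and for no known reason, urethane yields a 7–8 Hz peak about 1 Hz wide. Ketamine/xylazine yields one about 5 Hz wide at 10–15 Hz, the frequency being consistent with isolated retina.

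Unlike the bacteriologist, you can't freely lower the dose, so choose the agent carefully. Begin with ketamine/xylazine at your veterinarian's rat doses, supplementing before it wears off, and leave out benzodiazepines. Record a few separate rats under urethane, and some isolated retinas. If the mouse finding carries over, the urethane peak should be slower and narrower, and the ketamine frequency nearer the isolated value. Report each anaesthetic's values separately.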